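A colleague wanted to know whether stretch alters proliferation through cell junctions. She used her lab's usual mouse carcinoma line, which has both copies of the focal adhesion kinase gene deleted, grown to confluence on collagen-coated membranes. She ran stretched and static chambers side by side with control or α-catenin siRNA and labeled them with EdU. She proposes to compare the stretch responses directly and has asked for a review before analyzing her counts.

EdU counts from stretched monolayers can reflect two opposing inputs, because the membrane loads matrix adhesions as well as junctions. Where stretch activates focal adhesion kinase (FAK), the added proliferation can conceal junctional inhibition, even in cells with few visible adhesions. Such cells need FAK inhibited before and during stretch. Her line has no FAK to activate, so an inhibitor would contribute only off-target effects. Her direct comparison is appropriate.

She should go ahead and divide each stretched EdU-positive fraction by its matched static fraction, then compare the log ratios between control and α-catenin siRNA across at least four independent experiments. A ratio below one that moves toward one with knockdown would support junction-dependent inhibition. If both ratios sit near one, she should confirm that strain reached the cells and report no detectable response under these conditions.

Results on junctional load vary between laboratories, and it stimulates division in some epithelia, so she should check the direction in her own counts. Her report should also note that junctional force was not measured directly.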